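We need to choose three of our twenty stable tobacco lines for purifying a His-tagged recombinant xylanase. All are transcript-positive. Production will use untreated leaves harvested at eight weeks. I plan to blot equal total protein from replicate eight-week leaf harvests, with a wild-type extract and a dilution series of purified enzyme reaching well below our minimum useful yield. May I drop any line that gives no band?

Yes. An empty leaf lane can mislead when the question is whether a line makes protein at all. Wheat overexpressing tagged PLATZ1, for example, has blank expanded leaves but detectable protein in young stems, and such cases call for other tissues and a proteasome inhibitor test. You, however, are blotting the very material you will purify from. Enzyme that appeared only elsewhere, or only with inhibitor, would add nothing to your harvest. Confirm even transfer and visible standards, drop the blank lines, and advance the three with the most enzyme.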